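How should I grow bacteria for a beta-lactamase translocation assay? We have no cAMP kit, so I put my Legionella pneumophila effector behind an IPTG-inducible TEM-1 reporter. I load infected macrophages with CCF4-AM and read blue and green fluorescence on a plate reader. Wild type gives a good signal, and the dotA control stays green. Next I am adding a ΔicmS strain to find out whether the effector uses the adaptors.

Most people would first grow both strains to peak motility and match their densities. Unfortunately, ΔicmS cells degrade DotL as they enter stationary phase, while wild-type cells retain it. With less coupling protein, the mutant delivers less of even an adaptor-independent effector. That happens inside the bacterium, so it will mislead you with TEM-1 just as it would with CyaA.

Use younger cultures, which already have a working Dot/Icm system. Start IPTG in early exponential phase, give it about 2.5 hours, and take both strains in late exponential phase, before DotL falls. Don't borrow someone else's OD cutoff, as spectrophotometers differ. Find yours from hourly DotL blots along your own growth curve. Then wash, infect with equal numbers and read the plate as usual, keeping dotA as background.

Also make TEM-1 fusions to RalF and SdeA. With comparable expression and an unsaturated readout, RalF should look alike in both strains, while SdeA should drop sharply in the mutant. If you have no DotL antibody, try several harvest times and pick one at which RalF delivery still matches.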